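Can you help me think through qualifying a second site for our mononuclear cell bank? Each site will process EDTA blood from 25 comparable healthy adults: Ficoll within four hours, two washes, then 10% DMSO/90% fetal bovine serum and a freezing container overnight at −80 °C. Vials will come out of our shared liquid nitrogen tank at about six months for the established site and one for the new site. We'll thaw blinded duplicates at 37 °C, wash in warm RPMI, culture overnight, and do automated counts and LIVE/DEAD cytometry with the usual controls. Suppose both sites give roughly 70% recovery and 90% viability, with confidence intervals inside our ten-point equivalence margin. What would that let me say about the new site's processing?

Let's start with what differs between the arms besides the site. One set of vials spends six months in storage and the other spends one, so we could worry that extra ageing drags the established site down and hides poorer processing at the new one. How much ageing would that take? We'd need a loss of several points over those five months. In a properly maintained liquid nitrogen tank, cells sit below the glass transition, roughly −130 °C, where degradation effectively stops. Most damage comes during freezing and thawing. Repeated warming during rack retrieval could matter, but nothing here suggests it, so we'd expect the storage effect to be small against a ten-point margin.

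Next, let's look at the overnight culture. Damaged cells can die and disintegrate, leaving the survivors looking reassuringly viable. Could that conceal a bad freeze? It could if we measured viability alone, but we also have recovery. Provided we calculate it against the number frozen, in the same way for both sites, those vanished cells count as losses. The rest actually helps us by revealing delayed death that an immediate count would miss. And roughly 70% recovery with 90% viability is a credible result for well-handled cells, with plenty of room for poorer processing to show up.

So, with the confidence intervals for the between-site differences inside our margin, we can say that the new site's processing is equivalent to the established site's, within ten points, for recovery and viability after thawing and overnight rest. That supports qualifying it on those criteria for healthy adult EDTA blood processed within four hours under this protocol. The claim covers those two endpoints, rather than subset composition or function, and we don't need to repeat the comparison with matched storage times to make it.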